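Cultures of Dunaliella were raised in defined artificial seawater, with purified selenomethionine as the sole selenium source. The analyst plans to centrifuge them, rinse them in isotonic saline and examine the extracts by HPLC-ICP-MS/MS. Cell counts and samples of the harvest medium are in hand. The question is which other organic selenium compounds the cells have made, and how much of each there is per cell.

For any compound, the amount extracted is the sum of what was inside the cells, what was on them and what was dissolved in the liquid between them. The wash must deal with whichever outside terms contribute to the peaks of interest.

When algae are grown on selenite, the surface term matters. Selenite can stay bound through saline and be counted as intracellular, which is the reason for adding 25 mM phosphate to each of three centrifugal washes in such experiments. Here the only selenium supplied was selenomethionine, and the targets are its organic products. There is no selenite dose to coat the cells, so the planned saline wash is appropriate.

What remains is ordinary carryover. If the pellet traps a volume v of medium at concentration C, and each wash adds a volume W, then after n washes:

Carryover = C × v × [v / (v + W)]ⁿ.

With 20 µL trapped and 4 mL added, each well-mixed wash dilutes the medium about two hundredfold. Two or three are therefore ample.

1. Prepare cold saline matched to the osmolality of the medium, since these wall-less cells can leak after an osmotic shock.
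2. Centrifuge a counted volume of culture at 4 °C, using the gentlest force that recovers the cells.
3. Resuspend gently in 4 mL of saline, spin again and remove the liquid. Repeat once or twice, recounting before the last spin to allow for losses.
4. Freeze the pellet promptly in liquid nitrogen.
5. Extract and analyze it alongside a procedural blank and the harvest medium, which supplies C for each compound.
6. Convert each peak to an amount of selenium using the calibration and extract volume, subtract the blank and divide by the number of cells recovered.

Report those values as cellular contents in the usual way. Check assignments by spiking with standards where available, and treat any identity that rests on retention time alone as provisional.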